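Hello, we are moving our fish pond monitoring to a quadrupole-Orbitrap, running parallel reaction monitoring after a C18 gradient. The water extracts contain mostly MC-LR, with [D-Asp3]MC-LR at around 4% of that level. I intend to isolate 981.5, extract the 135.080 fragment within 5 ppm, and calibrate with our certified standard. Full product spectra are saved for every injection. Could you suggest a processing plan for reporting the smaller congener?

A quick integration of 135.080 could credit [D-Asp3]MC-LR with signal from other compounds. MC-LR may bring along dmAdda isomers, whose missing methyl is on the Adda backbone. They can share your analyte's retention time and generic ion ratio, and their precursor and 135 fragment have identical exact masses to yours. High resolution cannot remove them.

Your saved spectra should let you sort this out:

1. Build the calibration on the fragment near 539.3 and require 375.2 as qualifier, taking exact masses from your standard. These ions reveal where the methyl is missing. Use 599.4 as supporting evidence.
2. Extract their partners, displaced by 14 Da, at 553.3, 361.2 and 585.3. Aligned peaks within the analyte window signal dmAdda isomers.
3. Exclude [Dha7]MC-LR chromatographically. It produces 539.3 and runs with MC-LR.
4. Set reporting limits using the fainter selective fragments.
5. Compare pond concentrations from 539.3, 375.2 and 135.080. Expect the first two to agree, and treat a surplus in the third as possible isomer signal.

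The isomer assignments lack authentic standards and their prevalence is uncertain, so verify this behavior on your system.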